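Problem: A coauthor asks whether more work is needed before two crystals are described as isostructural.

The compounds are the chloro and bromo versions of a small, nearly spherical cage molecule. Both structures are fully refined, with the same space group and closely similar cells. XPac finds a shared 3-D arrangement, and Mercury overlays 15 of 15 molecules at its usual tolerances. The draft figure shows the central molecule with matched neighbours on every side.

Diagnosis: The usual reading is sound. A complete 15-molecule overlay can mislead when molecules are very long or flat, because their closest neighbours may all belong to one double layer. Two crystals can then match perfectly within that slab while stacking the slabs differently. Such compounds call for a cluster of 20 to 30 molecules that reaches into the next layer.

These cages are nearly spherical, so the default cluster already samples the packing in every direction, as the figure shows. The same overlay answers the concern that XPac sometimes builds a 3-D construct from alternate molecules only. Intervening molecules that packed differently would appear as mismatches in this surrounding shell, and there are none. The agreement between the cells is consistent with that.

Action: Keep the word "isostructural" and go ahead with the manuscript. Quote the XPac dissimilarity index, and give the 15 of 15 match together with its root-mean-square deviation. List the atoms compared and the tolerances so that others can repeat the calculation. This pair does not need a bigger cluster.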